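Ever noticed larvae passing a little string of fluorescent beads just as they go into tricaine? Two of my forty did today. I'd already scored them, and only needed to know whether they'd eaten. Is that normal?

Yes, that's normal. Larvae pass beads as a string bound up with mucus and gut contents, and handling or going into anaesthetic can prompt them to empty whatever is already near the vent. Two out of forty is no cause for concern, and your scores stand, since a larva that passes beads has clearly eaten them.

It would only matter if you later measured the amount eaten or transit time. In that case, keep the interval between tricaine and imaging short and consistent, and note any larvae that void.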